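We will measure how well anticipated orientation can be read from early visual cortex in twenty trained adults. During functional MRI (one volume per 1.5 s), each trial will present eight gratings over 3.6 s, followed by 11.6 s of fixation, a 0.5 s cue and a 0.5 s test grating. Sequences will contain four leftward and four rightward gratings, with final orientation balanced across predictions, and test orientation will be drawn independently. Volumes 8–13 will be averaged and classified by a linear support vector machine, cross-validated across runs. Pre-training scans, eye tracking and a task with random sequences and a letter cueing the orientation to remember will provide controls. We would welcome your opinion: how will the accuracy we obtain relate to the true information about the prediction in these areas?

Let's ask where this method comes from. Delay-period orientation decoding grew up with remembered gratings, and it relies on the label being unrelated to whatever else drives the voxels in the analysis window. Does that hold when the orientation is predicted from a sequence?

We draw the timeline first. The sequence ends at 3.6 s, the cue arrives at 15.2 s and the test at 15.7 s. Counting from trial onset, volumes 8–13 span 10.5–19.5 s. Blood-oxygen responses are slow, so we will catch the sequence's tail and the beginning of the test response. To inflate accuracy, though, these must differ between predictions. The test orientation is independent, so it adds only noise, and the match or mismatch response is balanced across predictions too.

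The sequence is a subtler matter. Both classes contain four gratings of each orientation and have balanced endings, leaving only order. Gratings 0.45 s apart are heavily blurred together, and our window opens about seven seconds after the last one. Any remaining difference should be small. It would also appear before training, when the same stimuli carry no learned prediction, so we can measure it.

Could gaze shift with the expected orientation? It could, but eye tracking lets us check whether gaze predicts the label. Meanwhile, the letter-cued task tells us whether we can decode an internally held orientation at all, and testing across runs keeps slow noise from linking training and test trials.

The method's assumptions therefore hold well enough here. Above-chance accuracy after training, with pre-training accuracy near chance and uninformative gaze, can be read as real information about the prediction. We should expect it to be a conservative measure, because coarse voxels, noise, limited training trials and participants' lapses all lower it. It is a lower bound on what these areas carry, with no material inflation expected from the surrounding gratings.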